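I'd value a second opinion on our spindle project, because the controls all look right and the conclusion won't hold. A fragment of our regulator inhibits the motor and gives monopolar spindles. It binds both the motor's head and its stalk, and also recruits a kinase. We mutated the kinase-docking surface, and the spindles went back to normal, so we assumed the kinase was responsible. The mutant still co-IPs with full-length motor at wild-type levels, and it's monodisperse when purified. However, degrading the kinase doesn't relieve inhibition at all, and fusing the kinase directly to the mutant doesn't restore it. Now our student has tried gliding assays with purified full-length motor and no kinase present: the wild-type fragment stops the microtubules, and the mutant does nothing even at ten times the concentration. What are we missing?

Most likely your mutation also destroys the fragment's inhibitory contact with the motor head. Stalk binding would keep the full-length co-IP normal, and monodispersity says nothing about whether that surface works. The gliding assay shows that inhibition needs no kinase, and the degradation and fusion results agree. Even the tenfold excess makes sense, because a mutant already tethered to the stalk gains little from more in solution.

Test both fragments against head-only and stalk-only constructs, ideally by titration, and measure the head's microtubule-stimulated ATPase. Try ADP and AMP-PNP, with and without microtubules, since binding may depend on the motor's state.

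- If the mutant loses head binding but keeps the stalk, the kinase and head probably use overlapping surfaces. Check whether they compete.
- If it binds both normally, the mutated residues probably perform the inhibitory step itself, such as blocking ADP release or holding head against stalk. The latter would show inhibition only with full-length motor.
- If wild type leaves the ATPase untouched even in full-length motor, check by co-sedimentation whether it binds microtubules and acts as a brake.

Then make single substitutions across the patch, scoring head binding, kinase binding and gliding. A mutant that loses the kinase yet still gives monopolar spindles would settle it, though your existing data already support direct inhibition.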